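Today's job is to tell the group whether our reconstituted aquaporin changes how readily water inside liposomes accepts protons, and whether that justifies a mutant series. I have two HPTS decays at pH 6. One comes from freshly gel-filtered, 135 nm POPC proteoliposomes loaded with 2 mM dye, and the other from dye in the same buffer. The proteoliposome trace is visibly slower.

I can't assign that difference to aquaporin yet. Trapping HPTS in POPC alone can cut its transfer rate by about half, probably through contact with the inner leaflet. Using buffer as the baseline could send us making mutants to explain a lipid effect.

I need protein-free liposomes matched in size, loading, buffer and pH. I'll gel-filter both preparations just before measuring, since unequal amounts of outside dye would create a difference of their own. Then I'll fit each initial 440–470 nm decay with the instrument response, seeding k_PT at 5 ns⁻¹, allowing 2–12 ns⁻¹ and treating the tail separately.

The quantity that matters is k_PT(with protein)/k_PT(without protein). If it equals one within the scatter between preparations, these data give no reason to make mutants. A control near 9 ns⁻¹ would send me looking for leakage or incomplete filtration.

Support for the 5 ns⁻¹ figure is too thin for it to replace that control. An unchanged decay also wouldn't exclude an effect at the membrane surface. I'd need lipid-tethered dye to ask that.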